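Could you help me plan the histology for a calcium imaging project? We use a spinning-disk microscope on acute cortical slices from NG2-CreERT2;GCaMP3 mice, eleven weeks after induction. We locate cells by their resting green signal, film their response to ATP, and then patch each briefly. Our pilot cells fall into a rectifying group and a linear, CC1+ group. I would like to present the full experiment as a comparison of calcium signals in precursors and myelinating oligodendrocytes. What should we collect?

Above all, collect evidence of sheaths, because your linear group is probably still premyelinating. GCaMP3 grows dimmer as these cells mature, so choosing them by resting signal favors earlier stages, whether you use a camera or eyepieces. Waiting eleven weeks does not remove that preference. Linear currents and CC1 cannot settle the matter, as both appear before myelin does.

Here is the plan I would follow.

1. Include biocytin when you patch, and map each cell so that its fill can be matched to its movie.
2. Stain for myelin basic protein (MBP), CC1 and NG2. If channels are short, divide the markers among cells, giving MBP priority in the linear group.
3. Use 1% Triton and leave the primary antibodies on for four nights. Trust an MBP-negative cell only when myelin beside it, equally deep, is stained.
4. Follow the branches through confocal sections roughly 0.3 µm apart. A flattened stack can make another cell's myelin look like part of yours.
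5. Score NG2+/CC1− cells with rectification and sodium currents as precursors. Score linear, CC1+/NG2− cells with ramified, MBP-negative branches as premyelinating. Score a cell as myelinating when its fill runs into MBP+ sheaths, however bright it was.
6. Amplify the reporter with anti-GFP in fixed sections and compare the stages there with those you filmed. Finding myelinating cells only after amplification would support a selection effect. This is worth doing because the dimming is poorly quantified and its cause is unknown.

For now, describe the comparison as precursors versus "differentiating (putatively premyelinating) oligodendrocytes," and say that live fluorescence guided selection. Myelinating cells may be plentiful in your slices even if you never film one. If their ATP responses are essential, find them with a second reporter that you have confirmed stays bright at maturity, and check that their GCaMP3 signal is measurable.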